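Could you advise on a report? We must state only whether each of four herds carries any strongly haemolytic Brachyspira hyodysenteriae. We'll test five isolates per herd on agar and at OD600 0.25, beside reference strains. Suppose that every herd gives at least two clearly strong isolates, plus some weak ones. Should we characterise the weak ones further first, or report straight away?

You're judging different strains under one condition, which can sell short those that perform better under another. Something similar happens when proteins are encased in silica, where the standard buffer captures basic proteins but can miss acidic ones that another buffer would recover. In your species, an isolate weak on agar and at 0.25 can prove fully haemolytic at about 0.55, so a firm weak label requires a denser culture.

For that to mislead you, though, a herd's answer would have to rest on its weak isolates. Each of your herds would already have two strong ones, and upgrading another would leave the answer at yes.

Take your second option. Report all four herds as carrying strongly haemolytic isolates, and leave the others unclassified, with no further cultures.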